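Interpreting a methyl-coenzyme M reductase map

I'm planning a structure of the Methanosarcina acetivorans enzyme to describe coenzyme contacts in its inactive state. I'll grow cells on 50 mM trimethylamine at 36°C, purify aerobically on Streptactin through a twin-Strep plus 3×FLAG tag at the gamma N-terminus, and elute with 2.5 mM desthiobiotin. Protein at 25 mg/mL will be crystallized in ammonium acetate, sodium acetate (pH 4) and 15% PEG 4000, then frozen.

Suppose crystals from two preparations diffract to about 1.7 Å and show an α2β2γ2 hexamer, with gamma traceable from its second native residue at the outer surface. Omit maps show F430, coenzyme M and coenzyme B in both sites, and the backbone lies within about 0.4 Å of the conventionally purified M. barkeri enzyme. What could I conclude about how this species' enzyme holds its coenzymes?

The tag deserves the first look, since gamma helps bind F430 and a long, charged extension could conceivably disturb folding, assembly or loading. To undermine your interpretation, though, it would have to alter sites buried deep between the subunits. Your gamma chain is ordered from its second residue at the outer surface, where the tag can trail into solvent. The hexamer is complete, both sites contain all three ligands, and a 0.4 Å backbone difference from untagged M. barkeri enzyme is ordinary for close homologues. Meaningful distortion is therefore very unlikely.

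Crystallization at pH 4 could protonate some side chains or shift a water, particularly near the coenzyme B phosphate at the channel mouth. But a change large enough to alter the binding mode should show up as displaced ligands or rearranged pocket residues. With filled sites and a conserved backbone, that is unlikely, and at 1.7 Å you can compare the side chains directly.

You could conclude that inactive M. acetivorans enzyme holds F430, coenzyme M and coenzyme B in essentially the same framework as the M. barkeri enzyme, and describe the contacts from your map. Expect the coenzyme M sulfur to coordinate nickel opposite a glutamine oxygen, its sulfonate to be anchored by an arginine and neighboring polar groups, and coenzyme B to extend down the channel with its thiol pointing inward. With separate thiols, this is the familiar Ni(II) ox1-silent arrangement expected after aerobic purification. It does not establish the geometry of the active Ni(I) enzyme, but it is a sound structure of the state you set out to describe.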